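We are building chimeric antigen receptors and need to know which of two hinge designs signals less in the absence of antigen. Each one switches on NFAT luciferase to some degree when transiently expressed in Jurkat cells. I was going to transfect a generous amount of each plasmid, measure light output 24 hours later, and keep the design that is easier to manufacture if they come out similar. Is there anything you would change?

Yes, take your main reading at around 9 hours. Given a day of heavy expression, the quieter receptor may reach the same ceiling as the other, masking a difference of perhaps threefold. Needing a cascade to reach NFAT does not prevent this. Alternatively, make several twofold dilutions of receptor plasmid for the 24-hour reading, keeping reporter and total DNA steady. Divide each signal by its matched empty-vector control, then compare the designs at equal expression. This timing is unproven for your cells, so check that both signals clear background and have room to rise.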